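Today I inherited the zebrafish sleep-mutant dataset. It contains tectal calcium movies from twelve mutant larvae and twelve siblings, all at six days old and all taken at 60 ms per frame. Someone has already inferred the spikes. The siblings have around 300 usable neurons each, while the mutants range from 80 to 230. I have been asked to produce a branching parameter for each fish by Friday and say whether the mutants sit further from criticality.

My instinct is to keep every neuron, but fixed subsets summed into slow frames can bias multistep regression downward, severely below about 100 cells. That alone could create a mutant phenotype. I will fit the lagged regression slopes of summed activity to r_k = b·m^k for random subsets of increasing size. Blind to genotype, I will choose one count where m plateaus, provisionally at least 125, and average repeated draws there. Fish with fewer cells get excluded and reported by genotype. Since this precaution is untested, I will also see whether the difference holds at other counts.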